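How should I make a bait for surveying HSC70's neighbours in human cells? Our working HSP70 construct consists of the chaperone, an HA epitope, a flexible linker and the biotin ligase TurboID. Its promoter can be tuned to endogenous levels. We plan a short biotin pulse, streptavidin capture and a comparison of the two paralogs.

Overexpression artefacts are the obvious concern, but your tunable promoter lets you avoid flooding the cell.

Transferring an active tag between paralogs does raise a question, because the cell may treat it differently on each. In ubiquitin-activated traps, wild-type ubiquitin can erase HSC70's signal yet spare HSP70's, probably through degradation chains on lysine 48. That is why those baits are built with K48R. The problem requires a fused ubiquitin, however, and your construct has none. TurboID labels neighbours with biotin.

So make the straightforward swap. Put HSC70 in place of HSP70, keeping the epitope, linker and ligase. Check expression and biotinylation as usual, include a ligase-only control, and give both baits the same pulse.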